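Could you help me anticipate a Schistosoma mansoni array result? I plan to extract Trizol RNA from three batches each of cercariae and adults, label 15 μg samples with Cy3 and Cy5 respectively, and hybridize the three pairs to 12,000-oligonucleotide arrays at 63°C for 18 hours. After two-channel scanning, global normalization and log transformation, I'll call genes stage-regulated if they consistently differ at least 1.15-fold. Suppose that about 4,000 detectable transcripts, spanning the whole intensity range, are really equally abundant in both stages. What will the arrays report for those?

A transcript equally abundant in both stages should give a log ratio of zero, provided the two channels report it equally. Here cercariae always carry Cy3 and adults always carry Cy5, so each measured ratio combines the stage difference with any dye difference. Three concordant arrays cannot separate them, because the same bias recurs on every slide.

Global normalization removes only one overall offset. The dyes also differ in background, quenching and scanner response, which typically bends the log ratio with intensity, especially among faint and very bright spots. Sequence-dependent labeling and fluorescence add further biases specific to individual probes.

To matter, these effects need only reach 1.15-fold, or about 0.2 log2 units. Residual dye biases of roughly 0.1–0.5 log2 units are plausible for a substantial minority of probes, and these transcripts span the intensities where curvature is worst. Requiring consistency filters out random noise but retains this error.

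The 4,000 transcripts will therefore not all appear unchanged. Many will lie near zero, but a sizeable subset, roughly hundreds and possibly more, will consistently pass the cutoff and be falsely called adult- or cercaria-enriched, often with a direction that tracks intensity. The exact number requires measurement. Each pair should also be hybridized with the dyes reversed, followed by intensity-dependent loess normalization and a model containing a per-probe dye term, since loess alone leaves sequence-specific bias. Hybridizing one RNA against itself in both colors would show whether a 1.15-fold cutoff is usable.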